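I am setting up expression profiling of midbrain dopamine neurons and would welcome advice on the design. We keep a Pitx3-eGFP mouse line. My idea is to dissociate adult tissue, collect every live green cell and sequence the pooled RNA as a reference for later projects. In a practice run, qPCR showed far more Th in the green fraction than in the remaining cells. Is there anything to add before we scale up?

Add a second test of identity before pooling. Pitx3 is also expressed in neurons with little dopamine transporter (Dat, or Slc6a3), and about half of those are not dopaminergic. Dat-low cells form around a tenth of the green population in tissue but can exceed half after sorting, possibly because long-projecting dopamine neurons survive poorly. A quarter of your pool could be the wrong cells while still passing viability gates and your Th test.

First, breed in a Dat-Cre-driven red reporter and collect live, nucleated singlets showing both colours. State that this leaves out Th-positive, Dat-low subtypes.

Next, count the overlap of the reporters, TH and Slc6a3 in age-matched sections across the midbrain, midline included. Make the same counts on individual sorted cells and compare the proportions. The size of the shift is not well established, so you need your own figures.

If breeding is impossible, index-sort and sequence single cells, then sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3. Describe any pool selected only on GFP as Pitx3-expressing neurons.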